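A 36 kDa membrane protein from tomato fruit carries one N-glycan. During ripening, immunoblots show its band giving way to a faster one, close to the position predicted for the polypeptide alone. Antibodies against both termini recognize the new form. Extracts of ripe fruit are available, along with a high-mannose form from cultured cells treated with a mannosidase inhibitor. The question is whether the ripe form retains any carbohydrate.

Let P be the polypeptide mass. The high-mannose form weighs P plus its glycan. Endo H cuts between the two core GlcNAcs, removing about 1–1.7 kDa and leaving P + 203 Da. PNGase F removes the entire glycan and converts asparagine to aspartate, leaving P + 1 Da.

The products therefore differ by 202/36,000, or roughly 0.6%. This seems negligible, but migration also depends on bound SDS, conformation and charge, including that new aspartate. The Endo H product can consequently run visibly higher. This is known qualitatively from one protein, so the gap must be measured locally.

Digest the high-mannose material completely with each enzyme separately. Load untreated, Endo H, PNGase F and ripe samples consecutively, as thin, matched bands. Define the gap from migration distances:

g = distance(PNGase F) − distance(Endo H).

If g is not reproducibly positive, the blot cannot separate one sugar from zero. Otherwise, a ripe band at the PNGase F position supports absence of glycan, and a higher one suggests a remnant.

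A PNGase F shift in the ripe sample confirms glycan. An unchanged band is inconclusive, because small losses may be unresolved, and lone GlcNAc and plant core α1,3-fucosylated glycans resist cleavage. Identification requires mass spectrometry or NMR.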